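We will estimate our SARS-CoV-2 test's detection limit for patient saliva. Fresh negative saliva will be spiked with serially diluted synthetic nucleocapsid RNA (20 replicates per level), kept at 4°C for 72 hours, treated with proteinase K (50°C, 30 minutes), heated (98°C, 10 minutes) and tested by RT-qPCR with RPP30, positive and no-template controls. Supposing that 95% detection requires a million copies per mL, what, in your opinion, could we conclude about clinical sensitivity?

What matters is whether your spike survives as a patient's viral RNA would. Synthetic RNA, unless packaged, is exposed to abundant salivary RNases, which can destroy most of it within minutes. Yours will spend 72 hours with them before proteinase K and heat are applied, and refrigeration only slows them. Losses of several orders of magnitude are plausible, enough to account for a limit of a million copies per mL when direct saliva RT-qPCR typically detects roughly thousands.

Patient samples could also decay during refrigeration, but much of their RNA is protected within virions or cellular material and generally remains detectable for days at 4°C. Any loss should be modest compared with that of the spike.

Your controls would not reveal the difference. RPP30 comes from protected cellular material and may include genomic DNA, while the positive control presumably never sits in raw saliva.

You could therefore conclude very little about clinical sensitivity. The result would mainly measure destruction of naked RNA, and the true limit for patient saliva is probably far lower. Repeat the series with quantified, inactivated intact virus, or diluted positive patient saliva, tested both immediately and after 72 hours. Adding synthetic RNA to already processed, cooled saliva would separately check amplification and inhibition. Clinical sensitivity itself then needs patient specimens compared with a reference test, because it also depends on the viral loads in the people tested.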